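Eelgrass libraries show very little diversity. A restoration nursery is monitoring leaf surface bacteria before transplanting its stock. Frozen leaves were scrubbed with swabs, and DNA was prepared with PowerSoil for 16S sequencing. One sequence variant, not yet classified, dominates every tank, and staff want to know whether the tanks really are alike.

Check whether that variant is chloroplast, which scrubbing releases and bead beating can increase. If so, detach bacteria from spare frozen leaves using sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme mix. Shake for two hours (180 rpm, 25 °C), remove plant debris at 300 × g for 15 minutes, and centrifuge the remaining liquid at 10,000 × g for 10 minutes at 4 °C. Extract the pellet with a bead-free kit. This seaweed procedure may not transfer to eelgrass, so compare chloroplast fractions from triplicate washes and swabs first.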